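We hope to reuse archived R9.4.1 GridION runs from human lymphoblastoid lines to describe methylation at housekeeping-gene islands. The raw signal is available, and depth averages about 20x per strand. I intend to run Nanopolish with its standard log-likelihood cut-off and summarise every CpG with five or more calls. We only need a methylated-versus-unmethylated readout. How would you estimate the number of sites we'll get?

Count them in one archived run, because mean depth hides filtering losses. Nanopolish's filter can cost about half of all sites, and on R9.4.1 unmethylated sites disappear somewhat more often.

Using one cut-off throughout, record total and accepted calls per site. In islands and each other context, count sites that filtering takes below five, separately from those starting there.

If few targets vanish, proceed and state the loss. If many do, budget computing time for Rockfish's R9.4.1 model, which keeps every call, and recount to see what you recover.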